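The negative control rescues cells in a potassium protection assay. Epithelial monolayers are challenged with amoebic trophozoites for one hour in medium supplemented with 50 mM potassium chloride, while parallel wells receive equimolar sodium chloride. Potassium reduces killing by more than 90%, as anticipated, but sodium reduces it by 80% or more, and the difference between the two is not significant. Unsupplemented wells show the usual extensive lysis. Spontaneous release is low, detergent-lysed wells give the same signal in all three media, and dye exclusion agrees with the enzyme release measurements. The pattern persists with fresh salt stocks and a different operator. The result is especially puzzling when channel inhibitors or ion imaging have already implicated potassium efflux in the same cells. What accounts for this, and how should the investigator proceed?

The dose is probably too high to show selectivity. Sodium chloride itself protects, and at 50 mM both salts approach saturation, hiding potassium's greater potency. Whether sodium acts osmotically or through potassium channels is unsettled.

- Titrate KCl, NaCl and choline chloride twofold from about 1.5 to 50 mM added, with K2SO4 at half the molarity. Similar IC50s for both potassium salts, reliably below the controls, support selectivity. Run follow-ups where the curves separate most.
- Test 100 mM added sorbitol. Protection implicates osmolality, whereas protection by salts alone suggests an ionic effect.
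- If the curves overlap, repeat under isotonic conditions, replacing 25, 50 and 100 mM NaCl with KCl, alongside NMDG chloride substitutions to control for sodium removal.
- Score amoebic motility and attachment in every medium.

Selective protection by potassium, with normally behaving amoebae, supports the efflux model. Otherwise, the earlier evidence needs revisiting, since inhibitors can act on amoebae and potassium loss can simply accompany lysis. Salts reach both organisms, so host channel knockdown is the cleanest test.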